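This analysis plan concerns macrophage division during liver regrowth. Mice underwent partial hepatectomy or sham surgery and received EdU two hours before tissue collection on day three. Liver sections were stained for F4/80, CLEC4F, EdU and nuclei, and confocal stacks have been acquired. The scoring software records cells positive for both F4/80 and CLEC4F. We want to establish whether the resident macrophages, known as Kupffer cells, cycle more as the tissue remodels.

We will use the ordinary labelling index. That index becomes misleading when F4/80 alone defines macrophages in tissue containing monocyte-derived dendritic cells. In cold-exposed brown fat, for example, those cells share the marker and appear to supply much of the proliferation signal. Here, every scored cell also carries CLEC4F, which marks Kupffer cells and is absent from dendritic cells. Identity is therefore settled, and the existing stain is sufficient.

An observer blinded to surgery will select fields systematically and verify that each EdU+ nucleus lies within the scored cell. One EdU threshold, set on tissue without EdU, will apply to all images. For each mouse, we will divide EdU+ Kupffer cells by all Kupffer cells counted. We will also record their number per unit of tissue volume.

Groups will be compared with the mouse as the experimental unit, and we will give the difference with its 95% confidence interval. A higher index after hepatectomy will be reported as increased local Kupffer cell proliferation on day three.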